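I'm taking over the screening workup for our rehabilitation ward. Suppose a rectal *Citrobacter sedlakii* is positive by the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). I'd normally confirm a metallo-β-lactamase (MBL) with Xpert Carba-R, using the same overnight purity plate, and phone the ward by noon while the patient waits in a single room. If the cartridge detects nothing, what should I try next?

Loss of a plasmid between subcultures is an unlikely explanation, because all the tests would share one plate.

I should think about what the phenotype measures. It uses an enormous living inoculum, so even slight turnover can empty a small supply of substrate. It also assumes that the inhibitor affects only the enzyme, when subduing the organism could give the same picture.

My isolate might therefore be susceptible, exhaust the meropenem by weight of numbers, and fail to do so when EDTA adds to the stress. Calling it an MBL could prolong isolation and misdirect later treatment. *C. sedlakii* with only its chromosomal class A enzyme, SED-1, can produce this double positive, though evidence is scant and the effect on the cells is unproven.

Still, I couldn't clear the patient on that possibility. Carba-R misses IMP-27, whose producers can have low carbapenem MICs and be susceptible to ceftazidime-avibactam.

I'd tell the ward that carbapenemase and class are unconfirmed, and order those MICs. Whatever they show, I'd repeat the mCIM with imipenem and imipenem-relebactam, looking for the zone recovery expected of a serine enzyme. To take growth out of the question, I'd also incubate a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks. Both tests need serine and MBL controls, which replace the 5 mm rule here. Precautions stay until the inhibitor results, or sequencing if they're ambiguous, settle the class.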